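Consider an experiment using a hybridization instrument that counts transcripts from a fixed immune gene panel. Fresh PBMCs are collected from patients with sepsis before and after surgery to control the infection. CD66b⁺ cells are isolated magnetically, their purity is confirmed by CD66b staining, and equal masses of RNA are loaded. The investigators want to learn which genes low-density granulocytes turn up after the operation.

A quick reading would call every increased count granulocyte induction, although counts can rise without any cell changing its expression.

Start with capture. In sepsis, CD66b beads can collect CD66b-high CD14⁻ granulocytic cells and CD66b-low CD14⁺CD15⁻ monocytic cells. With G and M of each among N cells, purity is (G + M)/N. This sum says nothing about the monocytic fraction, f = M/(G + M).

Next comes extraction. If each monocytic cell yields r times as much RNA as a granulocyte, the monocytic RNA share is

w = fr/(fr + 1 − f).

Monocytes generally yield more than mature neutrophils. Taking r = 5 purely for illustration, f = 0.05 gives w ≈ 0.21, while f = 0.20 gives w ≈ 0.56.

Finally, a gene's count is proportional to wm + (1 − w)g, where m and g are its abundances per unit of monocytic and granulocytic RNA. A purely monocytic transcript would thus rise about 2.7-fold through composition alone.

It follows that f must be measured independently:

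1. Stain every sample before and after selection for viability, CD66b, CD14, CD15, CD11b, CD33 and HLA-DR.
2. Plot CD14 against CD66b on live singlets, including monocyte scatter. CD15 is only supportive because it may discriminate poorly.
3. Define positivity with fluorescence-minus-one controls, split low from high by the observed populations, and calculate f.
4. Check whether monocytic transcripts such as VCAN and CSF1R follow f, and whether the surgical difference persists with f in the model.
5. To measure g directly, sort CD66b-high CD14⁻ cells, or deplete CD14⁺ cells first and recheck. Otherwise, report a CD66b⁺ PBMC fraction with both percentages.

The algebra is general, but evidence on the usual size of f is slight, so use each sample's own value.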